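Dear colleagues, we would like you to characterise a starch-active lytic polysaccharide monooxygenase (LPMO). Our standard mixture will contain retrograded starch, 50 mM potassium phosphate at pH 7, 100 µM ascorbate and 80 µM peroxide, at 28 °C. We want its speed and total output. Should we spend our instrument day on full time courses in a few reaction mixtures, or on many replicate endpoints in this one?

We suggest looking first at what all those replicates would share: a single support ingredient at high concentration. Abundance can turn slight chemical effects into large ones, and repetition preserves the bias. Fungal geneticists see a similar pattern when DNA uptake by wall-free cells nearly fails with one protective sugar and works with another, though nobody knows why.

Your phosphate might likewise hold output down, so that you would underrate the enzyme. Whether starch-active enzymes respond this way needs testing.

Choose the time courses, and make the mixtures phosphate, MOPS and Bis-Tris at matched pH and temperature. Some LPMOs inactivate early in phosphate when driven by peroxide, and their copper is reduced about tenfold more slowly. Initial rates can still look normal, because slow reduction matters only when the enzyme is kept waiting for it. We will therefore report starting slopes and total turnover separately, add fresh enzyme to stalled reactions to check for inactivation, and measure reduction itself by anaerobic stopped-flow fluorescence.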